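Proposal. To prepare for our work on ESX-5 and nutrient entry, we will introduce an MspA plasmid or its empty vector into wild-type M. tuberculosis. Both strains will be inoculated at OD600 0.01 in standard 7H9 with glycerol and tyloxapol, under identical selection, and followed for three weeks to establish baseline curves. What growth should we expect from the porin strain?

Review. Adding a wide channel raises the question of what else in the broth will get through it, since a vulnerable cell can be harmed by ordinary ingredients. With MspA in a conditional eccD5 strain, either the copper or the zinc of 7H9 inhibits growth, and a lag appears even without repression. The probable explanation requires both increased entry and imperfect ESX-5 activity that leaves the metals undetoxified.

Your host, however, is wild type, with ESX-5 under its native control. In that background, MspA expression leaves growth in standard 7H9 unaffected, and these curves are only meant to describe that background.

Expect the porin strain to track the empty-vector strain, with no prolonged lag. Use the ordinary medium, start both at OD600 0.01, and collect the curves as proposed.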